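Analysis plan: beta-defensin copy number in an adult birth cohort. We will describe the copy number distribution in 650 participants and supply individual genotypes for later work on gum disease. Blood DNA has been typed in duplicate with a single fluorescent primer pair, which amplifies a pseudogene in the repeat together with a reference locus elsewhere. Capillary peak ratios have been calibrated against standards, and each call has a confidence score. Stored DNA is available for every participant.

The usual approach accepts calls that replicate and lie near an integer, but neither check establishes accuracy. A primer-site variant, particularly likely in a pseudogene, can prevent one copy from amplifying and produce a high-confidence call that is one too low. We will therefore proceed as follows.

1. We will add two paralog ratio tests, preferably in functional genes, with non-overlapping primer sites and different reference loci. We will retype samples regardless of confidence score. This step matters most, because repeating the original assay would repeat its error.

2. We will tabulate signed differences between assays before any averaging. A subset consistently one lower in one assay will suggest target dropout. A doubled ratio could, in principle, reflect loss of one reference copy.

3. We will amplify discordant samples from outside the original primer sites, then clone and sequence the products. With N true copies, about one target clone in N should carry the variant, so higher counts will need many more clones. We will verify that variant clones fail under assay conditions and normal clones amplify.

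4. We will estimate the dropout frequency q as missed copies divided by total copies, since rates from other primers or populations may not apply. Assuming randomly distributed variants, the chance of undercounting is 1 − (1 − q)^N. For illustration, q = 0.02 gives about 8% at four copies and 15% at eight.

5. We will report calls as confirmed where independent markers agree. The rest will appear unadjusted under "Copies detected by single-locus paralog ratio test," with the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." An unconfirmed three will mean "3 detected, 4 not excluded."

6. We will compare our distribution with multi-marker results from similar populations. We will also examine rejected calls, which may concentrate at high copy numbers and pull the distribution down further.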